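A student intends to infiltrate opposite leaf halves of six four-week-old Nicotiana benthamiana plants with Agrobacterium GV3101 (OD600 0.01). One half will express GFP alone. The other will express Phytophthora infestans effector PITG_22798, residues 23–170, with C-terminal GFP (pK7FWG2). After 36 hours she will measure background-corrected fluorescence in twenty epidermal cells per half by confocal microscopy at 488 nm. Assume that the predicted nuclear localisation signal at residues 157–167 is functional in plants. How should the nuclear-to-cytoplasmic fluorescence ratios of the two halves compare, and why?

The effector fusion should give the higher ratio. Free GFP, at about 27 kDa, diffuses through nuclear pores and labels both compartments, whereas a functional localisation signal recruits importins that concentrate the fusion in the nucleus.

At roughly 44 kDa, the fusion could leak back out, but this would erase the difference only if leakage were fast compared with import. Passive passage at that size is slow, and import is continuous. The expectation therefore holds: GFP alone will show clear nuclei and a fluorescent cytoplasmic rim around the vacuole, while the fusion will show bright nuclei with fainter cytoplasm, giving a distinctly higher nuclear-to-cytoplasmic ratio.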